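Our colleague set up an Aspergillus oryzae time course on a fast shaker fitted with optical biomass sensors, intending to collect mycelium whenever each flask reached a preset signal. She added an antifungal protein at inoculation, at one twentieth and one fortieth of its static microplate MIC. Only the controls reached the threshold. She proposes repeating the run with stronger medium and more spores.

The repeat should change the dose first. Even with more nutrients and spores, vigorously shaken cultures can fail to grow at around MIC/60 and reach only about 5% of normal mass at MIC/130. Both her doses exceed those levels. Since that pattern is not a general conversion rule, she should run a twofold series from MIC/16 to MIC/1,000 on this same shaker, include controls, and confirm partial growth by weighing. A short treatment after cultures reach the threshold is also an option, provided she wants the acute response.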